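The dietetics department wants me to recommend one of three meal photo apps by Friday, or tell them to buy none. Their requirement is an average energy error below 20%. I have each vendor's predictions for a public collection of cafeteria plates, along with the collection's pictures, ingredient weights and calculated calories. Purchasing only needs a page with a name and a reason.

My recommendation depends on whether those calculated calories are right. An oil weight entered a hundred times too high would penalize all three apps for seeing a normal lunch. With k of n references inflated by a large amount E, mean absolute error (MAE) gains roughly kE/n. That could push an acceptable app over our threshold, and I would wrongly advise buying nothing.

The vendor files therefore stay closed while I look for impossible plate totals, ingredients far beyond their customary portions, and weights that fail to sum to the stated mass. I'll view each suspect plate. Where independent evidence establishes the true weight, I'll fix it and rebuild the mass and nutrients. Corrupt records beyond repair leave the corrected copy, while big meals that are real stay. All of this gets logged.

Then I'll calculate 100 × MAE / mean(reference) for each app under both sets of labels, using each set's own mean. Purchasing gets both figures and the numbers altered or dropped. The original score can be compared with published claims, but the corrected score decides my advice.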